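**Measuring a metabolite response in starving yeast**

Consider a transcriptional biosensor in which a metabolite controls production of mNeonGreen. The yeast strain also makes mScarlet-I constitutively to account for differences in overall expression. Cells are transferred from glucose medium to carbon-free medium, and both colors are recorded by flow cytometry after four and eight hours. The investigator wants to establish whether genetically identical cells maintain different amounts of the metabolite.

For this experiment, the sensor should drive mScarlet-I, with each single, unbudded cell scored as red fluorescence height divided by forward-scatter height. Revalidate the rebuilt sensor with a known stimulus.

The reason is that carbon withdrawal strongly acidifies part of the population. Although standard pKa listings suggest similar acid sensitivity, mNeonGreen dims much more than mScarlet-I in yeast. At pH 5, green/red could fall roughly threefold with no change in expression. That figure is a calculated illustration, so check the behavior by starving constitutive controls for each color. A split in constitutive green shows that the sensor's split cannot establish a metabolite difference. Constitutive red should correlate with scatter and form one peak after normalization.

To relate the response to pH, coexpress pHluorin2 in a strain lacking mNeonGreen. Its violet-excited to blue-excited emission ratio falls with acidification. Fit two Gaussian components to this signal at each time and compare red/scatter between them. Persistent differences may reflect the metabolite, although the groups also differ in growth, and size captures only part of general expression.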